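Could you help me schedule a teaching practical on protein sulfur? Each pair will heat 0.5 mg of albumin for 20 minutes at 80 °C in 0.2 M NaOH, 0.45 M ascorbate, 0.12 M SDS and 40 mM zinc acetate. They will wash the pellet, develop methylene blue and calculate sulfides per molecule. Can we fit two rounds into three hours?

The timetable depends on a recipe whose supporting ingredients enormously outnumber the protein. At such ratios, even feeble side effects can govern the outcome. Membrane researchers meet this with saline added merely to balance osmotic pressure: it lets citrate-coated gold particles make lipid vesicles leak, although the salt-only blank shows nothing.

Your unexamined ingredient is ascorbate. In NaOH at 80 °C it sharply lowers the yield from albumin, for reasons unknown. The whole class could obtain clean blanks, agree with one another and still count far too few sulfides per molecule.

Alkali releases the sulfide without a reductant, so drop the ascorbate and heat for longer. To 50 µL of albumin, have students add 100 µL of 0.4 M trisodium phosphate, which is more reproducible than NaOH, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Shake the capped tubes at 95 °C for 45 minutes. With three washes and 30 minutes of colour development to follow, schedule one round with duplicate tubes.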